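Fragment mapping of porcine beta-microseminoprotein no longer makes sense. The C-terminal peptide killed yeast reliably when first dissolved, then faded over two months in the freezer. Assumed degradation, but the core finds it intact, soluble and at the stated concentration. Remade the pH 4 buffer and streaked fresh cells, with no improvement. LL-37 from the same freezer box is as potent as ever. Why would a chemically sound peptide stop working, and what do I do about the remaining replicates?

My best bet is that the peptide has picked up trace calcium in storage. Calcium binds beta-microseminoprotein peptides and blocks killing, even at pH 4, while leaving them intact and soluble. Fresh buffer won't remove what is already bound. LL-37 shows the yeast can be killed, but tolerates such traces.

Test this first in your usual assay with four conditions: buffer alone, EDTA alone, old peptide, and old peptide premixed with equimolar EDTA, such as 25 µM each. Compare the last with EDTA alone, since EDTA can itself inhibit yeast, and include freshly dissolved peptide with EDTA as a positive control. Recovery may be partial, so if needed try twofold EDTA with its own control. If calcium is responsible, 0.5 mM calcium chloride should abolish the rescue, while 0.5 mM magnesium chloride should not. For a chelator-free stock, try washed Chelex near pH 6.5.

If EDTA fails, suspect oxidation or self-association. An internal disulfide removes only 2 Da, and dimers disappear if the sample is reduced, so ask the core for a nonreduced run. Oligomers can stay soluble, then fall apart during HPLC and look normal. For disulfides, use 5 mM DTT at pH 8 for 30 minutes, then desalt. For aggregates, dry a portion, dissolve it in hexafluoroisopropanol, evaporate thoroughly in a hood and redissolve. Compare dilution series with fresh peptide, include treatment blanks, and match final pH and peptide concentration.

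If only fresh peptide works, replace the stock, as a change such as aspartate isomerisation can escape a mass check. If fresh peptide also fails with EDTA, try another water source and check the inoculum, then test a new lot. Should that fail too, the original killing may have come from a contaminant.

Pause the replicates until killing is restored. If EDTA does it, keep and label the stock, and run them with and without EDTA. Store single-use dry aliquots in low-binding polypropylene at minus 80 °C, dissolve them on the day and include a reference dose curve in each run. Keep the results from the fading period separate, report why, and repeat them. Retest your negative fragments from fresh solutions too, with and without EDTA, because the map may partly reflect the age and calcium content of each stock.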